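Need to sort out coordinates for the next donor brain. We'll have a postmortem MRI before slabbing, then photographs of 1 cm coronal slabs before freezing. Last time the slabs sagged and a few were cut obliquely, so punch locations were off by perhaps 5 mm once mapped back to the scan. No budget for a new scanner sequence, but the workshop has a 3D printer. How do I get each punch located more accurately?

Print a cutting mold from the donor's MRI, which tackles both sagging and oblique cuts, and register each slab separately.

1. Scan the brain supported in a printed cradle, using your existing 3D sequence at about 1 mm or finer.
2. Segment the surface and print a mold with about 1 mm clearance and slots every 10 mm, just wider than the knife. Printing can take a day or more, so for fresh tissue, preprint a few generic sizes and pack the gaps with dental alginate.
3. Chill the brain and cut with a long blade in single strokes. Slide each slab onto a rigid plate and freeze it flat.
4. Photograph both faces from a fixed overhead camera, with a ruler, slab number and four corner markers. Record the actual thickness.
5. Match each slab to its MRI plane, allowing for tilt, then apply a gentle 2D warp using ventricles and sulci. FreeSurfer's photo reconstruction tools can help.
6. Photograph again after punching and record punch depth, since assuming the slab face can itself introduce a 5 mm error. Register these photographs to the originals.

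Check accuracy on landmarks you didn't use for registration, aiming for about 2 mm. Rehearse on a sheep brain first, mainly to catch knife clearance problems.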